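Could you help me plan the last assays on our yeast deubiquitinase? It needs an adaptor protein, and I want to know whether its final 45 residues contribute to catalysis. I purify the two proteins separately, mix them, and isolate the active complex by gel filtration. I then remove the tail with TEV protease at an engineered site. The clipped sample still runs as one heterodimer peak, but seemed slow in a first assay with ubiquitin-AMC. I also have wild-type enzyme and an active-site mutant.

Your preparation suits the question. Mixing becomes misleading when a shortened enzyme is made without a partner that normally keeps it from aggregating. It may then bind that partner yet stay inactive, and it takes co-expression to find out whether it could have worked. Your enzyme, however, loses its tail only after it has formed an active complex. The shortened form never has to survive alone, so carry on with an ordinary comparison of cut and uncut material.

1. Split one batch of complex. Add TEV protease to one half and buffer to the other, and incubate them side by side.
2. Treat wild-type complex, which lacks the engineered site, in the same two ways. This will reveal any effect of the protease itself or of inserting the site.
3. Confirm complete cleavage by SDS-PAGE, since leftover intact enzyme would contribute activity.
4. Gel filter each sample and keep the heterodimer. Check that the released tail has gone, because a fragment that stays bound could still do its job.
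5. Quantify both subunits against standards on a gel, and set all reactions to the same enzyme concentration.
6. Add increasing free adaptor until the rates level off. A clipped complex might dissociate more readily at assay dilution.
7. Run adaptor alone, TEV protease alone, and a complex containing your active-site mutant to check for background hydrolysis.
8. Measure initial rates across a range of ubiquitin-AMC concentrations and fit v = kcat[E][S]/(Km + [S]). If you cannot approach saturation, report kcat/Km from the linear region. Repeat with independent preparations.

If the clipped complex remains slower with saturating adaptor, conclude that the tail contributes to the activity of the assembled enzyme. If extra adaptor closes the gap, the tail mainly helps hold the pair together. Either conclusion applies to this substrate in vitro, and the tail's role in yeast needs its own test.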